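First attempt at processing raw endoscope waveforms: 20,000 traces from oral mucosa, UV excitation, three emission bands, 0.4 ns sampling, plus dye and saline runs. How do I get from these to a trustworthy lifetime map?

Build the pipeline on your dye runs first, and move to tissue once it returns the known lifetime within about 0.1 ns in each band where the dye emits.

Start by subtracting each trace's pre-pulse baseline and discarding clipped traces. If the bands arrive as delayed pulses in one waveform, give each its own window. Average the saline runs to get the probe background. If excitation and emission share a germanium-core double-clad fiber, expect mainly a burst from the launch end, leading the tissue signal by about 10 ns per meter of fiber. If it has faded by then, simply start the window in the valley between them, checking that saline is flat inside it. Otherwise, align, scale and subtract the background, ideally scaling on the fiber fluorescence that precedes the tissue signal. Align to a fraction of a sample, since 0.4 ns may be as large as your contrast.

Next you need an instrument response for each band. A dye with a lifetime of tens of picoseconds gives this directly. A slower, single-exponential dye of known lifetime works through reference reconvolution, but then validate with a second dye to avoid a circular check.

I'd fit two exponentials convolved with that response and report the intensity-weighted mean lifetime, which is much steadier than the components. Use least squares with noise estimated from repeat traces, since these aren't photon counts. Constrained Laguerre deconvolution is a fast alternative when two exponentials fit poorly, and phasors are good for spotting clusters without fitting. Inspect residuals on a few dozen traces before running all 20,000, expecting lifetimes of a few nanoseconds.

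Reject weak traces, starting with a peak threshold around 30 times the baseline noise. Refine that by adding realistic noise to scaled-down dye traces and seeing where the error becomes unacceptable. In dim areas, average neighboring waveforms before fitting.

Place the results using scan coordinates or synchronized video tracking, since the waveforms alone carry no position. Map each band on a fixed color scale, leaving rejected points blank.

Before believing a feature, plot lifetime against amplitude, detector gain and acquisition time. Tissue can produce real correlations, but the same trend in dye means an artifact. A real feature should also survive changing the scale of any subtracted background by 10%.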